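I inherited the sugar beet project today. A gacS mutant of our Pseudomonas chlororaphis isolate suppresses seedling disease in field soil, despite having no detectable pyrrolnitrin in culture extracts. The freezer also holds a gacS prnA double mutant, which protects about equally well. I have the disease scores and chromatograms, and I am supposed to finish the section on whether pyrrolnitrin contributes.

What has actually been removed? PrnA performs only the first step. PrnB, PrnC and PrnD are still encoded, and losing GacS need not silence them completely. If soil neighbors release an intermediate such as aminopyrrolnitrin, both mutants might finish it. Their cultures would still look blank, and more pots would only repeat the ambiguity.

The strain I most need is an in-frame prnD deletion in the gacS background, blocking the final step. I will compare it with gacS and gacS prnA in the same unsterilized soil.

I will also grow all three with and without a noninhibitory dose of aminopyrrolnitrin, including solvent and intermediate-only controls, and measure both inhibition and pyrrolnitrin.

If only losing prnD weakens protection, and feeding rescues just the other two, external precursor is likely. If protection survives that deletion too, pyrrolnitrin is probably dispensable here. Any loss needs complementation, root colonization counts and soil measurements of both compounds.

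I have no evidence yet that this soil supplies anything. My draft will say that prnA is dispensable and pyrrolnitrin's role is unresolved.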